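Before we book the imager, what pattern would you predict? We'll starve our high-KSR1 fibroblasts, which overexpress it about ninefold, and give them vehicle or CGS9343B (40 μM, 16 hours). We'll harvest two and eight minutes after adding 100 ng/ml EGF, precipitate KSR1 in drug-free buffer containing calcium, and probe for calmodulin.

Both harvests come after the stimulus, so a fast response could be over before you look. If that response is the separation of two proteins, controls will seem never to have held the complex, while cells whose response is inhibited will still have it.

EGF takes only a minute to clear calmodulin from KSR1 in these cells. I therefore predict two nearly blank vehicle lanes and two clear drug lanes, even after hours in your buffer. You might think the antagonist had created an interaction.

In fact it preserves an existing one, blocking release without raising resting binding. To show this, first follow EGF alone at 0, 1, 5 and 10 minutes. Then add a no-EGF dish to each treatment, keep 1 mM calcium throughout, and normalize to precipitated KSR1 across three independent experiments. Both treatments should start level, and only vehicle should fall.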